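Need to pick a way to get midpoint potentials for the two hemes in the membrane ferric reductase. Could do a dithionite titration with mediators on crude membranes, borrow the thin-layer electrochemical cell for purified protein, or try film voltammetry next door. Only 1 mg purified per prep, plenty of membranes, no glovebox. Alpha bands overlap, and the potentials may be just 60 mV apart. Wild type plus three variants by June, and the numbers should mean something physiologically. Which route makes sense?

I'd titrate the membranes, which keeps the hemes in native lipid and allows replicates of all four proteins.

- Use a stirred, sealed cuvette under argon at physiological pH, with a calibrated electrode and mediators spanning the range (about 10 to 20 µM each).
- Reduce with dithionite in 15 to 20 mV steps, then reoxidize with ferricyanide to check reversibility.
- Record full spectra, correct for scattering, and titrate empty-vector membranes to identify background hemes.
- Fit two one-electron Nernst components across three preps. A 60 mV separation gives one broadened transition, so compare against a single-component fit.

Try wild type first. If background hemes dominate, use the thin-layer cell, ideally with nanodiscs, since detergent can shift potentials. I'd reserve film voltammetry for catalysis, because adsorption can perturb the protein.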